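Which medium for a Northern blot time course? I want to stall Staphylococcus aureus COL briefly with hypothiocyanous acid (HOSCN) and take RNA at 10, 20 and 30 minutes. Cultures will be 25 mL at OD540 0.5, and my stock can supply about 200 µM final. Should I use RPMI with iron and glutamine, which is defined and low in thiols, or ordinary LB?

Best answer: Be wary of ranking two complex mixtures by one class of ingredient. They differ in many other things that an added chemical might react with, and they produce physiologically different cells, so the ranking can come out reversed. Here, counting thiols steers you towards RPMI, where your entire dose range falls short. You would get no stall and might discard a good stock as inactive.

Use LB. Surprisingly, COL is more sensitive there, with a recoverable delay of about an hour at 135 µM and two hours at 250 µM. Supplemented RPMI gives no notable delay even at 250 µM, and probably needs at least twice the LB dose. The mechanism hasn't been worked out.

Try 0, 95, 135 and 175 µM of fresh, quantified HOSCN in matched volumes, following growth for four hours. About 175 µM should cover all three time points. At 30 minutes, confirm that viable counts haven't fallen below pretreatment levels, and look for roughly 30-fold induction of the HOSCN reductase gene merA on your blot.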